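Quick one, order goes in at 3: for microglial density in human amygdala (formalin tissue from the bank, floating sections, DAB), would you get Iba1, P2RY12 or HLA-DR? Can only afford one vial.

Get Iba1. It labels microglia across ramified and activated states, works in formalin tissue, and fills the cell body clearly enough to count. The Fujifilm Wako rabbit polyclonal is the usual choice. Order the version for immunocytochemistry rather than Western blotting, and check that your secondary is anti-rabbit.

P2RY12 is better if you specifically need to separate microglia from macrophages, but it can fall with activation, so a lower count could just mean lower expression. HLA-DR suits questions about immune activation, but labels a subset that varies widely between donors. Iba1 does also label macrophages, so exclude cells within vessels and perivascular spaces.

For the first run, retrieve in pH 6 citrate at 80°C for 30 minutes, quench in 1% hydrogen peroxide for 20 minutes, and block for an hour in 5% normal serum with 0.3% Triton. Try the primary at 1:500, 1:1000 and 1:2000 for 48 hours at 4°C with gentle rocking, followed by biotinylated secondary, ABC and a fixed DAB time. Include your longest-fixed case, and switch to Tris-EDTA at pH 9 if it is weak. A light Nissl counterstain will help you count only nucleated cells and outline the amygdala nuclei.

Iba1 can fade over years in formalin, so faint cells may be missed. This varies between labs, so plot your counts against fixation duration, and match groups for it or include it as a covariate.

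Before ordering, check the volume: at 1:1000 and 0.5 mL per well, every 50 µL of antibody covers about 100 wells.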